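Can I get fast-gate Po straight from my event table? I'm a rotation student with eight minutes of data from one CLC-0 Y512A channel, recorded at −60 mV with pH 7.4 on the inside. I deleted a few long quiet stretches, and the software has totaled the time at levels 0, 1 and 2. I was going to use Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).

Your formula is right, but T₀ is probably inflated, so Po will read low. Y512A keeps inactivating in those conditions, and slow-gate closures below 200 ms hide among the ordinary 10 ms ones.

Plot the log of the number of level-0 events outlasting each duration, and fit the first straight stretch to get τ₀. Drop every level-0 event longer than 5τ₀, around 50 ms, from both T₀ and total time. Drop its two transitions too if you want rates. Next time, consider C212S, whose slow gate rarely closes at these settings.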